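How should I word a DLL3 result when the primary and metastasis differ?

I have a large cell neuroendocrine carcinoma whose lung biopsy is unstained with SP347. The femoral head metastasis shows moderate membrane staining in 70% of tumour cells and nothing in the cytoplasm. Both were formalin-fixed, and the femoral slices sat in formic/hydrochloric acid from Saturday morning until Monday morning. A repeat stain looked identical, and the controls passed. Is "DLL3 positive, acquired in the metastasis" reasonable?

The weekend in formic/hydrochloric acid stands out, especially beside that empty cytoplasm. True DLL3 staining is typically granular and cytoplasmic, sometimes with a membranous component. A day or two in strong acid can give negative cells membranous SP347 staining even after formalin fixation, so it is unsafe to assume that decalcification only takes signal away.

I would write "indeterminate, possible decalcification artefact" and state the reagent, duration and pattern. The 70% doesn't change that. Avoid "negative" too, because any real expression may have been stripped out. Your repeat used the same altered tissue, and your routine controls never saw the acid, so neither offers reassurance.

Ask whether any curettings or soft tumour from the femoral lesion were embedded without decalcification, and stain fresh sections of those. Tissue from a validated gentle process would also do. The lung biopsy is less decisive because lesions can differ.

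This caution rests on sparse cell-line evidence. You can test your own process by giving known negative material the same weekend treatment and comparing it with a formalin-only portion.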